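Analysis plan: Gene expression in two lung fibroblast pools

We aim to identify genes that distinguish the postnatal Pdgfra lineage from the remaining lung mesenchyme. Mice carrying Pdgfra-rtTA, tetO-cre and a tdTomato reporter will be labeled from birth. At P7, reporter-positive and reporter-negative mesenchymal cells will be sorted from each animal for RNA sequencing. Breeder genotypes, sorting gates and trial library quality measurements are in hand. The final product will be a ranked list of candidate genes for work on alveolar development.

This comparison requires thorough labeling. Every lineage cell that escapes recombination enters the negative pool and blurs the expression differences, which deeper sequencing cannot repair. Medicating only the mother risks this outcome because newborns eat no chow and probably obtain insufficient doxycycline from milk. We will proceed as follows.

1. We will withhold doxycycline during gestation so that embryonic lineages do not enter the positive pool.
2. On the day of birth, we will weigh the pups and inject each intraperitoneally with 100 mg/kg doxycycline, once. Multiplying the dose in mg/kg by weight in grams and dividing by concentration in mg/mL gives microliters. Thus a 1.5 g pup needs 15 µL of a 10 mg/mL solution in sterile saline. We will use 30-gauge needles and inspect each site for leaks.
3. Nursing dams will receive chow containing 625 mg/kg doxycycline from P0 until harvest. The positive pool will therefore reflect driver activity across the week.
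4. Before making libraries, we will section lungs from the first litter and determine the percentage of PDGFRα-positive cells carrying tdTomato. Untreated mice of identical genotype should have very few labeled cells.
5. We will assess differentiation markers among labeled cells separately. Neither a high SM22α-positive fraction nor a pure positive sort shows how many lineage cells were missed.
6. If many PDGFRα-positive cells lack the reporter, we will postpone sequencing, examine our injection technique and then try repeated doses in a pilot.
7. Once coverage is satisfactory, we will sort and sequence both pools, test differential expression with samples paired by animal, and report labeling efficiency alongside the gene ranking.

The superiority of this regimen over chow alone has been described without numbers, and poor transfer into milk remains an assumption. Our own measurement in step 4 will therefore decide whether sequencing proceeds.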